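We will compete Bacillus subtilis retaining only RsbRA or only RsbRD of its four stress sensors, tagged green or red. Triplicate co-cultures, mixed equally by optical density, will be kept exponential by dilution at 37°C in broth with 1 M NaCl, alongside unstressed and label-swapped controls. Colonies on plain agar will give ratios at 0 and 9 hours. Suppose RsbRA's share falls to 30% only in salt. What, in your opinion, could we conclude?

A fall from 50% to 30% changes the RsbRA-to-RsbRD ratio from 1 to about 0.43. Over roughly 8 to 12 generations in salt, that is a disadvantage of around 7 to 10% per generation.

Chaining deserves thought because salt can alter cell separation, and a chain yields one colony. To explain the whole shift, however, RsbRA would need about 2.3 times as many cells per colony-forming unit as RsbRD, only in salt and after mixing and dilution. These strains share their cell-separation machinery and the same flask, and any chaining common to both cancels. Nothing given suggests so large a difference, although brief microscopy could check it.

A fluorescent label could also impose a cost, but that would follow the colour in the swap. Unequal starting numbers are covered by the time-zero counts.

Provided the result holds with both label arrangements, the reasonable conclusion is that cells with only RsbRD are fitter than cells with only RsbRA during sustained growth in 1 M NaCl, so the sensors are not interchangeable under that stress. The endpoints do not distinguish better initial survival from faster recovery or growth, or identify which feature of the sigma B response is responsible.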